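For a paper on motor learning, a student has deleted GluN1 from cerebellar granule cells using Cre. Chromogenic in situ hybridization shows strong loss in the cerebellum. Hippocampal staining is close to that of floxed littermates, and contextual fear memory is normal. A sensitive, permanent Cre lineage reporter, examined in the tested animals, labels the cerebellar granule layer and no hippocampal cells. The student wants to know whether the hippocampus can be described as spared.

The fraction of neurons deleted equals the fraction that ever had active Cre, multiplied by the probability that such a cell lost both alleles. Where Cre has acted, that product can reach about half while nonlinear staining still looks nearly normal, and individual recordings are needed.

Here the lineage reporter, which needs just one recombination event and preserves a record of past activity, leaves the hippocampus unlabeled. The first factor is effectively zero, and so is the product. The student can describe the hippocampus as spared from deletion, citing the reporter and staining.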